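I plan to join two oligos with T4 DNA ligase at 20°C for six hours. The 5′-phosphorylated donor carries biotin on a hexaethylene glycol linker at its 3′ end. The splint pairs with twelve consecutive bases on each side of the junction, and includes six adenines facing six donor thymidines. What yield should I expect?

A flexible linker and a run of adenines can be a bad combination. When a reactive end hangs on a tether, a stiff stretch in the opposite strand can probably hold its destination out of reach. That would explain why six unpaired adenines across hexaethylene glycol almost abolish ligation, while thymidines, which can loop out, work far better.

For that to happen, though, the linker has to bridge unpaired splint bases. Yours merely trails from the far end, and your adenines all have partners. The two reacting ends sit side by side in an ordinary nicked duplex, so expect most of the limiting strand to be joined well within six hours. Keep the splint, anneal the three strands, and ligate in your usual buffer.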